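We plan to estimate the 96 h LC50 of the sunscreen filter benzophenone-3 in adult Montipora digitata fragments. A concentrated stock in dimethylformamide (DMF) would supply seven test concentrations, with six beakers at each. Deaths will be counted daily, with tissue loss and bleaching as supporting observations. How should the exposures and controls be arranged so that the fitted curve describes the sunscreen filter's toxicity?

Start with what each beaker contains.

1. A treated fragment meets benzophenone-3 at concentration c and DMF at dose s, so its chance of dying is M(c, s). The LC50 we want belongs to M(c, 0).

2. Substituting one for the other is normally justified by a healthy solvent control, taken to mean that the coral does not respond to the carrier.

3. That inference fails in this species. DMF makes adults of at least one clone eject mesenterial filaments, increasingly with dose and probably from below the usual 100 µL/L limit. Yet even 1,500 µL/L has no detectable effect on mortality, tissue loss, bleaching or photosynthetic efficiency within 96 h.

4. A control can thus look healthy while responding. Whether DMF shifts the LC50 is unknown, and setting s to zero removes the need to know.

5. To do so, stir 12 mg/L benzophenone-3 in seawater for at least 48 h at 26.5 ± 1.5 °C. Let it settle for at least 1 h, make dilutions from the central 80%, and renew the test solutions at 48 h.

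6. The amount weighed out does not give c, because some stays undissolved and some may be lost during exposure. Analyse fresh and aged water, and fit mortality to measured concentrations. Since c cannot exceed solubility, report the LC50 as above the highest measured concentration if undiluted stock kills fewer than half.

7. If s cannot be zero, make it small and constant, and observe the endpoint that responds to it. Score ejection as present or absent under a stereomicroscope at 96 h in six fragments per group, including solvent and seawater controls. The seawater group is needed because occasional ejection occurs anyway.

8. Ejection does not follow benzophenone-3 exposure even at lethal doses, so it cannot replace the standard endpoints.

Because direct stirring works for this compound, we will omit DMF and fit the LC50 to the measured seawater dilutions.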